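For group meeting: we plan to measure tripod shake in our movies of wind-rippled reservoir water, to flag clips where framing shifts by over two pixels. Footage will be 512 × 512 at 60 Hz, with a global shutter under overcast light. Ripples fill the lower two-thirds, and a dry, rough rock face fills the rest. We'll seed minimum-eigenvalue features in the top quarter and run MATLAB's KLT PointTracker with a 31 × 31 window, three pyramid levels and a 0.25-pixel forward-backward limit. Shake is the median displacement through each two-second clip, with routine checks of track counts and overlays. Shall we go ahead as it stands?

The thing that would ruin this measurement is ripple motion leaking into the tracks, so we should work out how far our windows reach. The rock ends near row 171 and our lowest seeds sit at row 128. A 31-pixel window extends 15 pixels at full resolution, but about 60 original pixels at the coarsest of three levels. The lowest features therefore see down to roughly row 188, which is in the water.

That overlap is small, though. It affects only seeds in about the bottom 20 rows of our strip, and only the edge of their coarsest window. That level supplies a starting guess, which is then refined with windows ending near rows 158 and 143, both entirely on rock. A guess bad enough to survive refinement would probably fail the 0.25-pixel forward-backward limit, and a few surviving errors would barely move the median across features. Shrinking the strip or the pyramid would buy us very little.

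Could the rock itself appear to move? Wet glints or sunlight reflected from ripples can drag features along together, which a median would not fix. Our face is dry and the sky overcast, so its appearance should hold for two seconds. Its roughness gives corners that constrain both directions, and the global shutter means the top of the frame is exposed at the same instant as the rest.

We also have to consider whether a strip can speak for the whole frame over 120 frames. Tripod pan and tilt shift the image almost uniformly. Roll could be underestimated, but it takes nearly half a degree to move the frame edge two pixels, and a tripod is unlikely to twist that far without obvious translation. Accumulated tracking drift on steady texture should stay well below our threshold.

We can be quite confident that none of these effects matters at two pixels. Let's go ahead as it stands, with the track counts and overlays already planned.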